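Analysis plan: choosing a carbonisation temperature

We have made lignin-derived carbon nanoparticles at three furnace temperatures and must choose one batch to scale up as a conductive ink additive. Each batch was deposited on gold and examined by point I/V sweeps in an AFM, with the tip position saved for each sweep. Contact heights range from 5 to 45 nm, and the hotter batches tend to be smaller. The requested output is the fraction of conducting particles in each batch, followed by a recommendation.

Counting every sloping curve as a conducting particle could favour the hottest batch merely for being smallest. Tip–substrate leakage can produce such curves up to roughly 20 nm, well outside tunnelling range. Its reach is inconsistent between laboratories and sometimes only a few nanometres, so we will determine it locally before calculating any fraction.

**Reference measurements.** Vaterite and gold particles covering 5 to 45 nm will be measured with the samples' substrate, tip type and settings. All specimens will be vacuum-dried overnight and measured in dry gas, with sample runs repeated if their conditions differed. About 100 bare-substrate sweeps will define the maximum measurable conductance. We will locate particles without contact and retract between points.

**Variables.** Each sweep will yield G = dI/dV near zero bias and h = z(tip in contact) − z(substrate). Diameters will not replace h.

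**Eligibility.** From plots of G against h for the references and batches, we will fix the height above which vaterite is at noise level and gold remains high. Only sweeps above it enter the fractions. Lower ones will be labelled indeterminate and left out of both numerator and denominator. Persistent current through tall vaterite will prompt a check for moisture or contamination.

**Comparison.** Within shared height bands, we will divide the number of eligible particles with G above noise by the total eligible number. We will also state how much of each batch was excluded.

**Fallback.** A batch without eligible points will remain unranked, and its current will be reported as inseparable from leakage. We will test thicker, continuous pieces as supporting evidence only, using topography to reject loose aggregates whose poor contacts suppress current.

**Recommendation.** We will favour the batch with the highest fraction at matched heights. That ranking does not supply absolute conductivities or identify charge carriers.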